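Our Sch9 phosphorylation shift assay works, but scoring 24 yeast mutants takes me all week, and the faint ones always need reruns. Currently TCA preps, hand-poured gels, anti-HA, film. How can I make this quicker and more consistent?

The biggest gain will probably come from replacing film with a fluorescent secondary and a digital imager, or digital ECL if that's what you can borrow. Strong and faint lanes become measurable in one scan. Score the shifted signal as a fraction of total Sch9 in each lane, so modest loading differences stop mattering.

Next, standardise the input, since faint lanes often come from uneven harvests or poorly dissolved pellets. Grow strains in parallel to an OD600 of 0.6 to 0.8 and take about 5 OD units each. Keep the TCA, adding it directly to cultures to about 6%, because spinning live cells can change Sch9 phosphorylation within minutes. Bead-beat all 24 together, wash pellets with cold acetone, and don't overdry them. If the sample buffer turns yellow, add Tris base until it's blue.

Use 26-well precast midi gels, checking once that they resolve your shift, or batch-pour your own and store them damp in the fridge for up to a week. Two gels hold all the mutants plus untreated and rapamycin-treated wild type (200 ng/ml, 30 minutes) on each. Freeze a big batch of those controls in aliquots, and include a fresh wild type with each harvest. Check transfer with Ponceau before committing to the antibody.

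If you're scoring full-length Sch9 and the shifts are ambiguous, NTCB cleavage gives a smaller HA-tagged C-terminal fragment that resolves much better, at the cost of an overnight incubation. If the same mutants are always faint, load twice as much from the start. Expect two to three days from harvest to numbers.

Record negatives as "no detectable shift", since weak phosphorylation can be missed even when wild type shifts clearly. If a conclusion depends on one being unphosphorylated, check it by HA immunoprecipitation and blotting for phospho-Sch9 and HA.

For an ongoing screen, consider a phospho-Rps6 blot as a quicker first pass. It reports TORC1 through a different branch, so confirm hits with Sch9.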